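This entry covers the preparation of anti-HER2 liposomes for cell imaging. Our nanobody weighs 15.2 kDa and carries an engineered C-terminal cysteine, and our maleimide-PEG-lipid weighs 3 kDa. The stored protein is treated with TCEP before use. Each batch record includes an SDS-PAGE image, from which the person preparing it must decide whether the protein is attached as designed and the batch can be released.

The nanobody has two more cysteines in a buried disulfide, and 200-fold TCEP can apparently free them within 15 minutes at room temperature. Complete coupling can therefore conceal triple anchoring.

1. Use that excess for just 5 minutes, or 15 on ice, and spin desalt promptly to spare the disulfide.
2. Use 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid, because 8% maleimide favors extra anchors and 1–2% wastes protein.
3. Allow 12–500 maleimides per nanobody to react at pH 7.4 for 2 hours at room temperature, then overnight at 4 °C. Add 100-fold cysteine over maleimide to cap leftover groups.
4. Run the gel before dialysis so uncoupled protein remains measurable. Include free nanobody and a harshly reduced coupling as references.
5. Estimate anchors as (band mass − 15.2) / 3. Require little free protein and mostly 18 kDa conjugate. Product at 24–25 kDa suggests three anchors and calls for gentler conditions.
6. Test HER2-positive and HER2-negative cells, with free nanobody competition, because gels cannot show binding.

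These starting values rest on gels of one nanobody, without mass spectrometry, so compare several reductions and maleimide fractions for every new clone.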